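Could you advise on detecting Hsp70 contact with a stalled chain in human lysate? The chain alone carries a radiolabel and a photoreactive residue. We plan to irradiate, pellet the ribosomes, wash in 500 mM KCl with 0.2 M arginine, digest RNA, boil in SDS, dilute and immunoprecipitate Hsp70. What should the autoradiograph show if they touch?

Recovering a protein with a large assembly can mislead when the readout cannot distinguish one part from its neighbours. Your wash can remove 40S subunits, probably giving Hsp70 a new site on ribosomal protein eL24. A bulk count would credit that to the chain, and would need subunit, chain-length and contact checks.

Your readout does distinguish them. Only the chain is radioactive, and after boiling it accompanies Hsp70 only if the two were covalently joined before washing. Hsp70 on eL24 is invisible.

Go ahead as planned. If the probe captures the contact, expect a light-dependent radioactive band roughly 70 kDa above the free chain, and read it as Hsp70 contacting that chain.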